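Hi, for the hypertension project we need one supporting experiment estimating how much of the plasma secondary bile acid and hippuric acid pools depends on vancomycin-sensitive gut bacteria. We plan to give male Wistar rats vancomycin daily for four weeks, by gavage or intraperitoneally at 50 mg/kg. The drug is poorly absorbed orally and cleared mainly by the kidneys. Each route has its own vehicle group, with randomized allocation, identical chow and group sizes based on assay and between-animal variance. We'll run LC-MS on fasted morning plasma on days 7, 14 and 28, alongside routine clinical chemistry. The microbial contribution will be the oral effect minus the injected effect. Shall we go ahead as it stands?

The measured quantity is a plasma concentration, which reflects both entry into the blood and removal from it. Secondary bile acids and hippurate can therefore change through bacterial production, liver handling or excretion. Diet, feeding time and dosing stress could also move them, but identical chow, fasted morning sampling and route-matched vehicles cover those.

The subtraction assumes that the oral effect contains a microbial part plus a host part, and that injection reproduces the host part alone. Because vancomycin is poorly absorbed, however, gavaged rats have very little systemic exposure, whereas injected rats have a great deal. Any systemic effect in the injected group would be subtracted from a group that scarcely experienced it.

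This matters only if injection moves the analytes, and there is a direct way for it to do so. Vancomycin accumulates in the proximal tubule and can injure it, and hippurate is cleared largely by secretion there. Suppose, for illustration, that gavage lowers hippurate by 60% while injection raises it by 30% through reduced clearance. The calculated microbial contribution becomes 90%, although the true figure is 60%. Injury at 50 mg/kg may be mild or absent, but routine chemistry cannot establish that, since creatinine and urea can remain normal while tubular secretion falls.

An error in the other direction is also possible. Mainly renal clearance still allows some drug to reach the intestine in bile, and four weeks of dosing could suppress sensitive bacteria. The subtraction would then remove part of the real microbial effect. If injection does nothing at all, subtracting it merely adds variance.

The plan should not go ahead as it stands, because the subtraction risks biasing the estimate while correcting for an exposure that the oral group largely lacks. Drop the intraperitoneal groups and compare oral vancomycin with its own vehicle, reporting the difference as the net vancomycin-sensitive share of each pool.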